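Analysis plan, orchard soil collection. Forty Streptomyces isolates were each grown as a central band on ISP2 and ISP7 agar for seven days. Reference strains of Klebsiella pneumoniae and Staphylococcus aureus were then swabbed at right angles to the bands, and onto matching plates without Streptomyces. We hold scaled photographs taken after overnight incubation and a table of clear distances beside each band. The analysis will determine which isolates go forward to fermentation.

An indicator can grow against an active producer yet fail farther out, as Klebsiella sometimes does on ISP7. A 0 mm gap will therefore not exclude an isolate. We will first confirm that producer-free streaks grew evenly, repeating uneven sets with a swabbed 0.5 McFarland suspension. Each photographed streak will then be compared with its control from end to end. Every bare or thinned stretch will be measured as end distance minus start distance, with the two kinds totaled separately. Isolates inhibiting only at a distance will be retained and retested. "Inactive under these conditions" will require a match throughout.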